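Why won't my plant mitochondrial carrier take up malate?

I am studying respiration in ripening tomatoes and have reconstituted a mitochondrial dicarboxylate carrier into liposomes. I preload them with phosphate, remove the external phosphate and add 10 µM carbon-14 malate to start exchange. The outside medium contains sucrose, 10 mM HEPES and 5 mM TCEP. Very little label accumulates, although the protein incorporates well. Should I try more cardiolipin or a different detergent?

Try dropping the TCEP before screening either. No lipid or detergent will help if the assay medium is blocking the carrier. Malate has two carboxylates, while TCEP has three on mobile arms and is 500 times more abundant in your tube. Despite its bulk, that much TCEP can shut down dicarboxylate uptake. This is known from a bacterial transporter of another family, so it is only a lead for yours.

Split one preparation four ways: no reductant, 0.5 mM TCEP, 5 mM TCEP and 5 mM β-mercaptoethanol. Measure initial rates and include liposomes without protein for each. Adjust the finished media to the same pH and balance sodium and potassium, since TCEP hydrochloride can easily overwhelm 10 mM HEPES.

If only high TCEP suppresses exchange, your carrier works and reduction is unlikely to be the problem. Continue without reductant, or with an alternative that matches the untreated rate. Recovery at higher malate would support competition.

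In future, count any millimolar ingredient bearing your substrate's binding groups as an inhibitor until a titration clears it.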